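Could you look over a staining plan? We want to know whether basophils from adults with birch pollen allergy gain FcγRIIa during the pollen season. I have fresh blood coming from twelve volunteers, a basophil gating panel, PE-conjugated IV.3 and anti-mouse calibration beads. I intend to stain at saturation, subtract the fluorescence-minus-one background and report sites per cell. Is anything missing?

Yes. Saturating IV.3 also binds FcγRIIb, which is abundant on basophils, and background subtraction cannot remove that signal. In every measurement tube, treat cells on ice in azide buffer with a validated Fc block, then with unlabeled aglycosylated 2B6 (N297Q), an anti-FcγRIIb antibody, at 10 µg/mL for about 15 minutes. Add IV.3 without washing. Results differ between labs, so compare tubes with and without 2B6. B cells should fall to near background while monocytes barely change. If B cells stay positive, use more 2B6.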